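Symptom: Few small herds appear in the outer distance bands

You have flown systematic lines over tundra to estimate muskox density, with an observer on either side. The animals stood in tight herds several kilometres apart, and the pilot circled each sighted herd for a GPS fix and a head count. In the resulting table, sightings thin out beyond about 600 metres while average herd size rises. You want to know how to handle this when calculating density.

Most analysts would start by fitting a detection function with herd size as a covariate, and that is the right remedy here.

The same symptom needs different treatment when observers must decide which loosely scattered animals belong together. They may log several groups close by and just one for a similar gathering far away. Total animals per distance band can then stay constant, and a detection correction inflates the estimate. Your herds were compact, widely separated and individually circled, so their boundaries did not depend on viewing distance. Read the pattern as small herds being overlooked at long range.

Truncate the sparse outer tail at distance w. Fit half-normal and hazard-rate curves with log herd size as a covariate, choose by AIC and inspect the fit. Divide each herd's count by its fitted detection probability, add the results, and divide by 2wL, where L is the length searched, excluding circling. Resample transects for confidence limits. Treat the answer as absolute density only if herds on the line were certain to be seen.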